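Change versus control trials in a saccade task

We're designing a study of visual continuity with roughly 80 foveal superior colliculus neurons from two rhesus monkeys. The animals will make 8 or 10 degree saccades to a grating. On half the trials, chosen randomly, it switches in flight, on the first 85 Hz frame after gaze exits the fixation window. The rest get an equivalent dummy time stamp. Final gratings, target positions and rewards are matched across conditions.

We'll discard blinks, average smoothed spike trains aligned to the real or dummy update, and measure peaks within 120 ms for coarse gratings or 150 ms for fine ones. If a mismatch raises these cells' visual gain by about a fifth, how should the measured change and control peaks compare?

My first thought is about the alignment. These cells should respond mainly when the saccade brings the grating onto the fovea, and the interval from display update to landing will vary. An 85 Hz frame lasts about 12 ms, which contributes a timing standard deviation of roughly 3.4 ms, and variation in saccade duration adds a few more. That will slightly blunt a smoothed burst lasting tens of milliseconds. To create or hide a 20% difference, though, the blurring would have to be much worse in one condition. Trials are randomised, target positions are matched, and the dummy stamp follows the same rule, so I expect nearly equal blunting that cancels in the ratio.

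Could the switch itself change the landing, or be seen as a separate flash? Saccades of this size last roughly 30 to 40 ms, too short for new visual input to redirect them. With an ordinary fixation window, gaze exits early, and the next frame arrives while the eye is still moving fast. Both conditions therefore land on the same grating with much the same timing. The windows should also contain both peaks, with the longer one allowing for slower responses to fine gratings.

I also wonder about taking a maximum, since noise biases peaks upward. With equal trial numbers and averaged, smoothed responses, that bias should be small and similar in both conditions, diluting the ratio only slightly.

So I expect the change peaks to be about 20% higher than the control peaks, for example 120 against 100 spikes/s, giving a difference-over-sum index of about 0.09. If the peaks include baseline firing that doesn't scale, the increase will be a little smaller, about 18% when baseline is a tenth of the control peak. The design should recover the gain change as planned.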